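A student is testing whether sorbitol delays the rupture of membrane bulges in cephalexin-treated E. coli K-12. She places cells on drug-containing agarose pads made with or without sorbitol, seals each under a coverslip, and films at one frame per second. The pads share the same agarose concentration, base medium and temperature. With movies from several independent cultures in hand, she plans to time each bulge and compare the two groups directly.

**1. Both groups sit on sealed pads, with no liquid flowing past the cells. What does that mean for her plan?**

Her direct comparison is sound. Trouble can arise under perfusion, where even slow flow can pull bulges off their cells. Those bulges stop growing and linger, inflating lifetimes. A perfused treatment therefore needs a matched flow-only control, with detachment scored as a separate outcome. She has no flow in either group, so the pad without sorbitol is already the right control.

**2. How should she obtain the lifetimes?**

Her frame rate is fast enough, and the movies should run long enough to capture slow ruptures. She starts each clock when the fitted bulge radius crosses a fixed, resolvable value, such as 0.2 μm. Where a cell has several bulges, she times the one that ruptures first. She follows the bulge itself, stops the clock when it bursts, and measures its radius one frame earlier. Events lasting under one second go into a separate count. Any bulge lost from view or still intact at the end is censored, meaning that its lifetime is recorded as at least the time observed.

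**3. How should she compare the groups and interpret a difference?**

Bulge lifetimes are roughly exponential, so she should use bootstrap intervals and a distribution-free comparison that allows for censoring, such as a log-rank test. If bulges consistently last longer with sorbitol across her cultures, she can report that sorbitol delays rupture on pads. That reading fits the mechanics: membrane tension equals pR/2, for turgor pressure p and radius R, so lower pressure or slower enlargement would postpone bursting. She needs no additional perfusion run or correction for flow.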